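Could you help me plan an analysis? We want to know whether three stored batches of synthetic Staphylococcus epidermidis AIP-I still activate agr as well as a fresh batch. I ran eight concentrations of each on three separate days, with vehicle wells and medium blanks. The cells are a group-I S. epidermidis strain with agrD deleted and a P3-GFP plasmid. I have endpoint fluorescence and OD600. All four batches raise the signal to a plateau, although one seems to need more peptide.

You can treat this as an ordinary relative potency comparison.

The thing to check before interpreting an agr reporter is its host. When staphylococcal AgrC and AgrA are expressed in Bacillus subtilis, basal AgrA activity can compress the response, and some native inhibitors activate when added alone. A rise in that setting needs competition tests and confirmation in the original species. Your cells are S. epidermidis using their own receptor, so your readings already measure native activation, and those extra experiments are unnecessary.

1. Subtract the medium blanks from fluorescence and OD600. Divide corrected fluorescence by corrected OD600 to obtain F for each well.
2. Compare growth across doses. Flag wells that grew much less than vehicle, because a small denominator can distort F.
3. For each day, calculate activation as (F_sample − F_vehicle)/(F_fresh − F_vehicle), where F_fresh is the plateau of the fresh batch. Keep values below zero or above one so that you do not bias the fit.
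4. Fit a four-parameter logistic curve against log concentration for each batch on each day. Check that the points cover both the baseline and the plateau.
5. Divide the fresh batch's EC50 by each stored batch's EC50 from the same day. A ratio of 0.5 means that you need twice as much stored material for the same effect.
6. Average the logarithms of the three daily ratios, calculate a confidence interval, and convert back. Report the plateau heights alongside these potencies.
7. Keep the batches that meet your lab's usual tolerance. If the apparently weaker batch is consistently shifted, check its concentration and purity by HPLC or replace it.

A matching plateau with a higher EC50 is consistent with less intact peptide in the tube. You can report the results directly as agr activation in this S. epidermidis strain.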